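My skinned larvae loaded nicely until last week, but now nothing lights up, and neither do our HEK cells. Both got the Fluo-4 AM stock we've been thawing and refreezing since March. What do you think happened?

Your Fluo-4 AM has most likely hydrolyzed. DMSO absorbs water with each thaw, and once the AM esters are cleaved, the dye can't enter cells.

Dissolve a new vial at 1 to 5 mM in fresh anhydrous DMSO. Compare old and new on HEK cells at 2 to 5 µM with 0.02% Pluronic for 30 to 45 minutes, wash, wait 20 minutes, then add ATP or ionomycin in calcium-containing buffer, since resting Fluo-4 is dim. If both stay dark, check the light source and filters with fluorescein, then replace the Pluronic and buffer.

Store the new stock as single-use aliquots, dark and desiccated at −20 °C, and let each reach room temperature before opening.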